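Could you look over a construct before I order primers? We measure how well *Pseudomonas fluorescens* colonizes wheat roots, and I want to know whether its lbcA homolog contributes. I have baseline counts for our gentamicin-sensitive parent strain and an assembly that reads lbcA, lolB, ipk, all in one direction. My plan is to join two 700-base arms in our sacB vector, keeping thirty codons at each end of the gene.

The lolB and ipk genes behind your target change the design, because both should be essential. Your sixty retained codons may preserve translational coupling while still losing an internal promoter or destabilizing the transcript. The corresponding *P. aeruginosa* gene resists in-frame deletion but can be replaced by aacC1, provided that it faces the same way as the operon. I would follow that precedent, although it rests on one strain and rescue by the cassette's promoter is only inferred.

1. Put aacC1 between your arms, facing lolB, with its own promoter and no terminator.
2. Preserve the ribosome-binding site and start codon of lolB, including any overlap with lbcA.
3. Counterselect on sucrose with gentamicin. Single crossovers also resist gentamicin, so confirm by PCR that the vector and all intact lbcA are gone.
4. Keep the cassette permanently, since the strain may depend on its promoter.
5. Compare lolB and ipk transcripts with those of the parent.

Altered envelope synthesis could itself reduce root counts, so credit a colonization defect to lbcA only if that gene alone restores colonization in trans.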